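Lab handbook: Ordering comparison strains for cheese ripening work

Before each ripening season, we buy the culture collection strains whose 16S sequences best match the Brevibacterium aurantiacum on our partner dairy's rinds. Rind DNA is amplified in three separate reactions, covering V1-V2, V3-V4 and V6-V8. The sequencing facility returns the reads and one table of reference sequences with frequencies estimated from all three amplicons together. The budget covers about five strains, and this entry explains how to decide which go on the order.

Reconstruct the community from each region alone as well as jointly, and compare the candidate lists before ordering. The combined table comes from fitting read counts, so adding a region can add candidates. The model expects a reference to contribute equally to every region it amplifies. When PCR favors our species in one region, the fit may assign the surplus to references predicted to amplify only there. Sequencing errors can also bring in close relatives.

1. Build the database for our primers and read length, allowing two mismatches per primer, because imperfect matches still amplify.
2. Drop reads below 0.01% of their region's total to limit noise. Exclude references that match a region's primers perfectly but have no reads there. Check depth, since a shallow region can eliminate a rare, real organism.
3. Run four whole-community reconstructions, three single and one joint, with identical settings so that they are comparable. Combining helps on average, but any given species may do better with one region.
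4. In each run, gather every group of indistinguishable references classified as B. aurantiacum. Divergent gene copies and errors can spread one organism across several groups.
5. Split each group's frequency equally among its members, and rescale within the species so that the shares, p, sum to one. Calculate ambiguity = exp(−Σ p ln p), the effective number of candidates.
6. Draft the order from the least ambiguous run, and record all four values so that others can review the choice.
7. If the joint run loses, compare the species' read counts between regions and look for added references that amplify in only one. These could be wasted purchases.
8. Check the shortlist against the other regions' reads and, if possible, a rind isolate's full-length Sanger sequence. Choosing the narrowest list is not a validated rule, and our organism's sequence may be missing from the database.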